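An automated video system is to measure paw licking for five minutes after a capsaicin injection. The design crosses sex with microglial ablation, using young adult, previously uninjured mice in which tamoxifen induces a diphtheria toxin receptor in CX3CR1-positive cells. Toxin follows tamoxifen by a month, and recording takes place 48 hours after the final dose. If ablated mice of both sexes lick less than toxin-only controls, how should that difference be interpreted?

Begin with what separates the groups. Tamoxifen switches on the receptor in CX3CR1-positive cells, which include peripheral macrophages as well as microglia. Over the following month, populations such as blood monocytes are replaced and become safe. Long-lived recombined cells remain sensitive, and toxin can still remove dorsal root ganglion (DRG) macrophages.

For each tissue, define the fraction present t days after the final dose:

R(t) = cell density in ablated mice ÷ cell density in toxin-only controls.

The camera records one behavioural difference, however many tissues have a low R. If both R(cord) and R(DRG) are low, that single difference cannot be divided between them. It could overstate the microglial share, although even the direction is uncertain because DRG macrophages can both promote and resolve pain. Agreement between the sexes does not separate the losses either.

A microglial interpretation therefore requires a day when R(cord) is low while R(DRG) and R(skin) are close to 1. Such a day can exist because ganglion counts can recover sooner. They can be low on day 2 and near normal on day 3, with spinal microglia largely absent through day 4. That makes day 3 the first candidate, though a resulting change in behaviour has not been established.

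To obtain the ratios, collect pilot tissue from both sexes on days 2 and 3. Count Iba1-positive cells in dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin. If only the cord ratio falls on both days, the 48-hour recording can stand. If a peripheral ratio dips, move both capsaicin and recording to after its recovery, sampling further days as needed. Recalculate all three ratios in the filmed animals. These ratios describe numbers rather than function, and they do not exclude a role for brain microglia.

Read the difference as microglial only when all three conditions hold. Otherwise, assign it to the depleted populations together.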